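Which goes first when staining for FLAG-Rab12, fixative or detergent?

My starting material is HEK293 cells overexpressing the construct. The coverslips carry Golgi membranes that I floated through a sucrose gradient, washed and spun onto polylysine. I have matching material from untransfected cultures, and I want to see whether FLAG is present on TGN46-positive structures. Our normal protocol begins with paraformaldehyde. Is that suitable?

Put the fixative first. The order becomes a concern in whole cells, where surplus Rab12 in the cytosol can obscure the Golgi-bound molecules regardless of which end carries the epitope. For those samples, a few minutes in cold digitonin followed by washing lets the free protein escape before it is crosslinked. Experience with that approach differs from lab to lab, so test it beside ordinary fixation if you move to intact cells.

Flotation and washing have already separated your membranes from the cytosol. Detergent before fixation would have nothing useful to remove and might damage them.

Give the coverslips 15 minutes in 4% paraformaldehyde, rinse with PBS, and block and permeabilize as you normally do. Stain for FLAG and TGN46, then image both preparations at identical settings. FLAG on marker-positive structures, above the untransfected background, supports association with those membranes. It represents the protein that survived isolation, so it will not tell you what fraction was bound in the living cell.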